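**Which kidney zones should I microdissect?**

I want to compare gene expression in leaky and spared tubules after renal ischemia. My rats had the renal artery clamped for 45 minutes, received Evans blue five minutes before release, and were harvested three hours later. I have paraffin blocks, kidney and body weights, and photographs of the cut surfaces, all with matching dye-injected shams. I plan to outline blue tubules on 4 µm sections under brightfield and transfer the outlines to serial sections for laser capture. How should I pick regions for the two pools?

**Best answer**

Draw your outlines from an albumin immunostain. Leaked Evans blue can be invisible in thin paraffin sections even when the kidney was dark blue at harvest. The color that remains is in vessels and their red cells. Following it could fill your "leaky" pool with tissue around congested vessels and your "spared" pool with albumin-soaked tubules.

1. Confirm leak in the photographs. Injured parenchyma should be blue, while shams show blue vessels against pale cortex. Also calculate 100 × kidney weight / body weight, which should rise with leak.
2. After antigen retrieval and peroxidase quenching, incubate a guide section overnight at 4 °C with rabbit monoclonal anti-albumin, starting at 1:1000 in 10% goat serum.
3. Apply peroxidase-conjugated secondary at 1:400 for 50 minutes, diaminobenzidine (DAB) for five minutes and hematoxylin for one minute. Adjust retrieval and dilution until shams show only light staining in vessels and small tubular droplets.
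4. Run no-primary and DAB-only controls on injured tissue, because trapped red cells and heme casts can turn brown without antibody.
5. Call a tubule positive if its lumen is brown or its cytoplasm is diffusely brown. Ignore vessel contents and small reabsorption droplets. Record the percentage positive in each zone.
6. Examine an adjacent unstained section. Blue red cells arrived during reperfusion, and colorless ones were already there. Flag areas with unstained glomeruli and capillaries separately, since they may never have reflowed and cannot be assumed to have intact barriers.
7. Capture positive and negative tubules from the same reperfused zone, so that anatomy does not drive the comparison. The corticomedullary boundary may offer very few negatives.

The evidence for the dye's invisibility is limited and qualitative, so compare one pair of adjacent slides before cutting everything. Your albumin map will not reveal when the protein arrived or which capillaries it crossed.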